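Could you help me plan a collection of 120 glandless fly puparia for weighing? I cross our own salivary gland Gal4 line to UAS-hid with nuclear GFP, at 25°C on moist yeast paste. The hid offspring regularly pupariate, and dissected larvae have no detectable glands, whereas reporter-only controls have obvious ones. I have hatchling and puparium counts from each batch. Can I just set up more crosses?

Yes, scale up to at least 120/p hatchlings of the hid genotype, where p is the lower confidence limit of your recorded fraction pupariating. If that limit were 0.5, you would need 240. Keep the food, density and temperature unchanged.

Extra crosses are unlikely to help when a driver kills every larva with hid, as AB1, C147, T155 and 34B have, probably through expression in vital tissues. That would justify switching to unshocked, GawB-derived hsp70-Gal4. Your animals already lose their glands and pupariate, so keep your driver.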